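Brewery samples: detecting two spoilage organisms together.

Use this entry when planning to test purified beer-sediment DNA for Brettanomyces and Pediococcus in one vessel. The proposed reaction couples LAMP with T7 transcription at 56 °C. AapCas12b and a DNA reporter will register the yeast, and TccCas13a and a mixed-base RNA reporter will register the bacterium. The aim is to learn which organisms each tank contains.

1. Test each target separately at 1 ng/µL in the finished mix, and include a target-free tube. Activated AapCas12b cleaves mixed-base RNA, so yeast alone may register as Pediococcus. Outcomes vary among laboratories, and a blank cannot expose this fault.
2. If yeast lights the RNA channel, rerun it without Cas13a. This distinguishes Cas12b cleavage, which continues, from template contamination or Cas13a cross-activation, whose signals stop.
3. Where the signal continues, detect Pediococcus with HheCas13a and poly(U), and give AapCas12b poly(T). Neither enzyme cuts the other's reporter.
4. Screen primers and guides, confirm the Pediococcus signal and repeat step 1, because HheCas13a may fail in a one-pot reaction.
5. If you retain TccCas13a as an internal control, read it only in yeast-negative samples, since Cas12b still lights that channel. Accept yeast detection as evidence of a valid sample. Reduce poly(U), which TccCas13a also cuts.
6. Revalidate for new buffers, temperatures or Cas12 enzymes, crude sediment, or very unequal targets, as performance may shift.

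Release the assay for tank testing only when each organism lights its assigned channel alone.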